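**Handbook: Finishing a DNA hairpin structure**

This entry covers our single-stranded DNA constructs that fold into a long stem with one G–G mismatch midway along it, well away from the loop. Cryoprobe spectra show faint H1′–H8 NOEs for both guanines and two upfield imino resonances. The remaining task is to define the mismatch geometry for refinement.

1. Withhold anti restraints. The stem is a duplex, where guanines trading syn and anti roles can broaden a strong NOE into a faint one.
2. Assume an exchanging Hoogsteen pair with one bonded imino, because the exposed syn imino can supply the second resonance.
3. Substitute N1-methylguanine at one mismatch position. It cannot donate an imino bond, so it takes the syn role.
4. Measure its C8 shift, since roughly 4 ppm downfield of anti values supports syn.
5. Compare imino spectra. Only the syn signal should disappear, and widespread shifts warn of an imposed structure.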